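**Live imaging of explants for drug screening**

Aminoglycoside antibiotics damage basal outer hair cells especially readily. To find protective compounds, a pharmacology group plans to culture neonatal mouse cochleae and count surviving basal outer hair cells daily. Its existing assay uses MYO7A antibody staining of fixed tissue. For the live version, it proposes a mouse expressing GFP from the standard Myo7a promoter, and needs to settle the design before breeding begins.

This assay needs a different promoter, or healthy basal outer hair cells will be dark and scored as dead. The antibody recognizes several MYO7A isoforms, whereas the promoter reproduces only the canonical one, which these cells barely express. Their protein apparently originates at another start site. A conventional alternative is a CAG-loxP-stop-loxP-GFP reporter crossed to Atoh1-Cre. Validate it in untreated explants at the assay age. With fixed imaging settings, measure the GFP-positive fraction and GFP/MYO6 ratio in each turn, keeping inner and outer hair cells separate.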